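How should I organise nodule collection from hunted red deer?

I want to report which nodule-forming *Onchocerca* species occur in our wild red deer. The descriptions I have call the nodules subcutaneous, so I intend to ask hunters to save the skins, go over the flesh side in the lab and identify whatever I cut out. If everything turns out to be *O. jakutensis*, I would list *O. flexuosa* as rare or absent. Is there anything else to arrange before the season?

Best answer: Yes, arrange to be there at skinning. In red deer, *O. jakutensis* nodules come away with the hide, while *O. flexuosa* nodules stay on the carcass, mostly in the fascia of the back muscles. Saved skins therefore cannot show that *O. flexuosa* is scarce, and a deer with one species may well have the other too. The separation has been seen directly, though not counted surface by surface, so I can't give you a miss rate.

On each animal, go over the inner hide at the lower back and thighs. Then turn to the carcass and search the fascia from the shoulder blades to the sacrum, and across the thighs.

Digest the nodules at 58 °C in 10% v/v subtilisin solution, pH 8.0, with 2 drops of Mollescal-C per 10 ml, trying 2 hours first for small ones. Fix the worms in 70% ethanol, identify them microscopically and confirm by nd5 sequencing.

Ask your hunters to call before they skin, and base the species report on deer whose hide and carcass you have both searched.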